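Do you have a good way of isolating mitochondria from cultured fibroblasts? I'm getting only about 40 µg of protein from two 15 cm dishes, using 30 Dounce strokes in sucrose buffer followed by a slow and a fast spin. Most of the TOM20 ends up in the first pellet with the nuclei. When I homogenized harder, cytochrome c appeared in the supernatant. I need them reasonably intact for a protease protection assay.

Your cells probably aren't breaking, since TOM20 in the first pellet usually means intact cells. Fibroblasts resist Douncing in isotonic sucrose, so I'd swell them first. Keep everything cold and omit protease inhibitors.

1. Harvest four to six nearly confluent dishes and wash in PBS, without freezing the pellet.
2. Swell for 10 minutes in 1.1 mL of 10 mM Tris pH 7.5, 10 mM NaCl and 1.5 mM MgCl2.
3. Dounce with the tight pestle, checking with trypan blue every ten strokes. Stop at 70 to 80% broken.
4. Immediately add 0.8 mL of 525 mM mannitol, 175 mM sucrose, 12.5 mM Tris and 2.5 mM EDTA to restore tonicity.
5. Spin at 700 g for 10 minutes. Gently rehomogenize the pellet in isotonic buffer, spin again and pool the supernatants.
6. Spin at 10,000 g for 10 minutes and resuspend gently with a cut tip.

Use them fresh, at about 20 µg per condition. Try 50 µg/mL proteinase K for 20 minutes on ice, comparing intact, swollen and Triton-treated samples with a no-protease control, and stop with 2 mM PMSF. In intact mitochondria, TOM20 should disappear while TIM23 and HSP60 survive.

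If cytochrome c still leaks, halve the swelling time, or stay isotonic and use about ten passes through a 27-gauge needle. Nitrogen cavitation is also gentle, if available.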